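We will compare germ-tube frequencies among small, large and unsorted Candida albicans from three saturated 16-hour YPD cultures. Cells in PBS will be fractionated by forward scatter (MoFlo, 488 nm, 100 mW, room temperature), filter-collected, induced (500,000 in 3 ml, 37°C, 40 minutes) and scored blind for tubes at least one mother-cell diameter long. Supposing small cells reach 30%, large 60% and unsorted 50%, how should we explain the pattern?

Your fractions pass through the sorter while the unsorted cells may not, so the first thing to weigh is handling stress. Each cell spends only microseconds in visible laser light, and stationary-phase yeast have tough walls and high stress tolerance. Both fractions also share the same buffer, pressure and filtration. To create a twofold gap, sorting would have to act strongly and selectively on one size class. Your unsorted value argues against a large general effect, since it lies between the fractions, as a mixture should. Passing cells through with an all-inclusive gate would check this cheaply, but stress is an unlikely explanation.

The scoring rule could also introduce a size bias, because the required tube length depends on the mother cell. However, large cells must grow a longer tube to qualify, so at equal extension rates the rule works against your observed difference.

Finally, forward scatter is an imperfect measure of size and can enrich budded cells or doublets in the large fraction. Saturated cultures are mostly unbudded, and you will see the cells when scoring, so this is unlikely to supply a 30-point gap provided you count individual mother cells.

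I would read the pattern as real heterogeneity within the culture: larger cells produce a scorable germ tube sooner, and the unsorted population averages across sizes. The likeliest explanation is that small cells are mostly young daughters that stopped growing as nutrients ran out and need more growth or recovery before emergence, while larger cells are readier to respond. Size travels with age and reserves, so this does not establish size itself as the cause. At 40 minutes you are measuring an early response, and a later time point would show whether the small cells catch up, as I would expect.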